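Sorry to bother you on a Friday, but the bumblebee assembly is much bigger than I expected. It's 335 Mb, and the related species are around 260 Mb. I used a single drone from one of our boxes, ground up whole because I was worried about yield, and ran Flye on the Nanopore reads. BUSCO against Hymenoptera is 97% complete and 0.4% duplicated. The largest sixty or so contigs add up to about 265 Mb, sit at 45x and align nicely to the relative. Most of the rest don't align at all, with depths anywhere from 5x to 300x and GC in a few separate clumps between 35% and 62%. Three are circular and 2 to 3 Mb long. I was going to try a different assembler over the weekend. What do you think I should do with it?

I'd skip the new assembler, because you very likely have a good 265 Mb bee genome plus about 70 Mb of other organisms. Grinding the whole drone included its gut, and those circular contigs look like complete bacterial chromosomes, plausibly Snodgrassella, Gilliamella or similar residents. The separate GC clumps and scattered depths fit that, while a haploid male with 0.4% duplication effectively rules out uncollapsed haplotypes.

The quickest check is to BLAST the 16S genes from the three circles, which barrnap will find in minutes. Then I'd clean up as follows.

1. Map the reads back with minimap2, search the contigs against nt or UniProt, and plot GC against depth by taxon in BlobToolKit. The bee should form one main cloud near 45x.
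2. Run NCBI's FCS-GX for a second opinion. It's available on Galaxy if you're short of memory.
3. Move clearly foreign contigs into a separate file. Expect mostly bacteria, possibly with yeasts, pollen or parasites such as Crithidia and Nosema.
4. Keep contigs with no hits if their GC and depth resemble the bee's, and check the odd ones for tandem repeats. Bee satellite DNA can have unusual GC and depth and fail to align to a relative. Set aside the mitochondrion too, which will be very AT rich and probably very deep.
5. Rerun BUSCO. You should end up around 265 Mb or a little above, still 97% complete. If completeness drops, look for bee contigs among those you removed.

Reassembly is only worthwhile if you find bee and microbial sequence wrongly joined. In that case, remove the reads that map solely to confirmed contaminants and rerun Flye. If a lot remains unclassified, leave it in a labelled file and carry on with the large contigs.

Do keep the circular genomes, as they could be a useful result in themselves. Next time, thorax alone should give you enough DNA with far fewer microbes.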